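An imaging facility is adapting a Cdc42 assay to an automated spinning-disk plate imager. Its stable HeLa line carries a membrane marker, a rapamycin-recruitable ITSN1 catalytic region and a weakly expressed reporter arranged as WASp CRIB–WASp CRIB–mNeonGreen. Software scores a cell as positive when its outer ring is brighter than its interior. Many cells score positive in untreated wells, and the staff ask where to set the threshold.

The two WASp CRIB domains sit directly next to each other, with the fluorescent protein at one end. That order matters more than the threshold.

**Question 1. Why is raising the threshold an inadequate fix?**

This arrangement puts the reporter on the plasma membrane before stimulation, even under a weak promoter. A positive ring therefore need not mean active Cdc42. A higher cutoff relabels cells but leaves the reporter where it was, probably with less capacity to respond. Amplified binding to phosphoinositides is a plausible but untested cause. The effect itself has only qualitative support from one construct, so the staff should compare their untreated line with cells expressing free mNeonGreen.

**Question 2. What should they build, and how should they choose?**

They should make CRIB–mNeonGreen–CRIB, dimericTomato–CRIB and a single-CRIB mNeonGreen reference. Separating the domains or pairing them through a dimeric tag partly prevents the resting ring and gives more relocation than one domain.

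Because prevention is incomplete, they must first image every candidate unstimulated beside free fluorescent protein and discard those with strong rings. Next, they should add rapamycin and follow the same cells for about five minutes, selecting low expressers because excess free reporter conceals movement. After background subtraction, the software should report cytosolic depletion as 100 × (1 − after/before). Reasonable expectations are around 30% for the dimer, 20% for the sandwich and 15% for the reference, so even responding cells keep fairly bright interiors.

**Question 3. What must be checked before routine use?**

The membrane-to-cytosol ratio should climb without shape changes in the marker channel. Recruiting Rac or Rho activators should produce no response. Binding should then be tested against constitutively active GTPases held in the nucleus, or on mitochondria for reporters excluded from nuclei. The WASp dimer can bind overexpressed active Rac1, which favors an N-WASP CRIB sandwich if Rac discrimination is essential. Neither is assured to distinguish Cdc42's nearest relatives. Changing the linker, tag or cell type means measuring baseline and response again.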